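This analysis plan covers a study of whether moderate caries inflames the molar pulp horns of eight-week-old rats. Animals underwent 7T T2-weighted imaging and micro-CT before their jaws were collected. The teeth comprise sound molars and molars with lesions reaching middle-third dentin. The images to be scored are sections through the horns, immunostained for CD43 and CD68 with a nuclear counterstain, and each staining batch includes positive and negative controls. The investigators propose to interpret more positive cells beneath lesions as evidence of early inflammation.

The proposed interpretation will be used. Signal in a pulp horn is misleading when it is T2 brightness, because sound horns in young rats are routinely bright on MRI and look similar beneath moderate caries. The outcome here is a count of stained cells in tissue sections. Normal MRI brightness does not produce such cells, so a direct comparison of horns answers the question.

The analysis will proceed as follows.

1. Group membership will be fixed from micro-CT before anyone views the staining. Each horn beneath a lesion will be compared with the same anatomical horn in sound teeth.

2. A batch will be accepted if its positive control stains and its negative control shows no appreciable cellular labeling. Folded or torn sections will be excluded under rules set in advance.

3. Sections will be sampled at regular intervals, far enough apart to avoid counting a cell twice. The horn will be outlined by the same landmarks in both groups, leaving out dentin.

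4. A reader using coded images, cropped to conceal the lesion where possible, will count nucleated positive cells outside vessel lumens. A second reader will recount a random subset to assess agreement.

5. For each marker, density will equal the total positive cells divided by the total horn area examined, in square millimeters. Values will be combined within each animal and tooth category so that sections are not treated as independent animals.

6. The difference between carious and sound teeth will be reported with a confidence interval, accounting for pairing wherever a rat supplies both.

Sound horns are expected to contain few or no positive cells, and any infiltrate under moderate lesions is likely to be sparse. A reliably higher density beneath lesions will be reported as early pulp inflammation, whether or not those teeth look different on MRI.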